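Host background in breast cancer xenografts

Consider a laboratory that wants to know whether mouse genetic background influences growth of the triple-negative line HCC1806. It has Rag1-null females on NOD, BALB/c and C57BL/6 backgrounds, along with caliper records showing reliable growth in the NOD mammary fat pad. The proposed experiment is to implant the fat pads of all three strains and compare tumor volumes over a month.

This plan could miss the effect it seeks. With MDA-MB-231, strain differences can be evident subcutaneously yet undetectable in the fat pad, while loss of host integrin α11 can show the opposite pattern. Evidence beyond that line is thin, so pilot HCC1806 at both sites to establish timing and group sizes.

Then cross strain with site, randomly assigning age-matched females of each strain to the flank or fourth fat pad. Give all mice the same preparation, initially 2.5 million cells in 100 µL of PBS, without Matrigel unless it is needed. Record length × width²/2 for four weeks, comparing sites near day 21, before tumors exceed roughly 500 mm³ and become necrotic.

Model log volume on strain, site, time and their interactions, treating mouse as a random effect. Test the strain-by-site interaction and report each site's strain ratios with confidence intervals. The flank contrast between NOD and C57BL/6 checks the assay's sensitivity. Equal growth at either site makes hosts interchangeable only for tumor size at that site, dose and time.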